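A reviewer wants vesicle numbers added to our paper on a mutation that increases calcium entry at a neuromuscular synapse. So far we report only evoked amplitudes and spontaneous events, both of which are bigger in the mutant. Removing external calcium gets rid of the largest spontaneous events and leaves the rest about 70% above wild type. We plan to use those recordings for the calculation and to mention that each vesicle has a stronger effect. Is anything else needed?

Yes, both claims need an independent measure of one vesicle's effect. Losing the largest events does not show that the rest are single quanta. They may still be multivesicular, in which case your vesicle count would be around 40% too small.

Find, for each genotype, its own calcium concentration at which about four fifths of stimuli evoke nothing. Nearly all remaining responses should be unitary. With the nerve unblocked and driven well above threshold, collect around 100 responses at the normal delay. Plot their sizes and call the center of the first peak beyond the failures q. With still less calcium, that peak should persist at the same amplitude.

Give the reviewer m = V/[q(1 − V/D)], using the mean response V at working calcium and D = reversal potential − resting potential. This requires similar resting potential and input resistance across solutions.

Claim larger quanta only if the mutant peak stays shifted. If it matches wild-type minis, describe the enlarged events as probably multivesicular, since this evidence is indirect.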